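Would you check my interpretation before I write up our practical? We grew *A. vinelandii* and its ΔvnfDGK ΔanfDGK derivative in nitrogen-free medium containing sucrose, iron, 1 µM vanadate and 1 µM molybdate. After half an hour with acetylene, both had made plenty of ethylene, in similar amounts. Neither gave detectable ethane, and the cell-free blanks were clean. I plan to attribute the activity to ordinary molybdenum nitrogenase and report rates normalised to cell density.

Readings like these arise when NifDK, carrying its usual FeMo cofactor, reduces acetylene almost entirely to ethylene. Attribution gets harder after rigorous Mo depletion with vanadate present, when the double mutant can match its parent in both ethylene and ethane, possibly by putting FeV-co into NifDK. Your medium contains 1 µM molybdate, which supplies the normal cofactor and represses the alternative systems, so your reading is right. Subtract the blank, convert ethylene to nmol using your standards, and divide by minutes, culture volume and OD600. Report both rates as molybdenum nitrogenase activity.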